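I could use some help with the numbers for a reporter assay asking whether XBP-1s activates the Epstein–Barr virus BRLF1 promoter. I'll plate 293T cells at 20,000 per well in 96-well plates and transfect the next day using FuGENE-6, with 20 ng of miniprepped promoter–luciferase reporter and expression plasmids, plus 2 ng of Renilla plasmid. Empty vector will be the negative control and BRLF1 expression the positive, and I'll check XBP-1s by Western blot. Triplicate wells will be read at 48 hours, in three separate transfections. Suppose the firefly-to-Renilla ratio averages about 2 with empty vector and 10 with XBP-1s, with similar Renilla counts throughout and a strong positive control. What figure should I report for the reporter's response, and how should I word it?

Let's start with the arithmetic: 10 divided by 2 gives five. We then ask whether the denominator could have produced that. XBP-1s would need to cut Renilla about fivefold to fake the whole effect, and our counts are similar throughout, so the rise is in firefly activity.

Next, our miniprepped plasmid lacks the CpG methylation and native chromatin that latent EBV can carry. That could substantially alter how the promoter responds in the viral genome. However, both sides of our comparison use the same unmethylated reporter, and its response is what we are reporting. Methylation therefore limits extrapolation to the virus without changing our figure.

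We might also wonder whether XBP-1s acts on the plasmid backbone or boosts expression generally. Steady Renilla argues against a general effect, and a backbone response would need to be large to account for fivefold. A promoterless reporter would check that, while binding-site mutations would be needed to argue for direct action.

So we report about fivefold activation, which is a 400% increase. We average the triplicate wells, divide XBP-1s by empty vector within each transfection, and give the mean and spread of those three fold changes, with n = 3. Our wording could be: “In transiently transfected 293T cells, XBP-1s increased Renilla-normalised BRLF1 promoter–luciferase activity approximately fivefold relative to empty vector at 48 hours (three independent transfections, each in triplicate).”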